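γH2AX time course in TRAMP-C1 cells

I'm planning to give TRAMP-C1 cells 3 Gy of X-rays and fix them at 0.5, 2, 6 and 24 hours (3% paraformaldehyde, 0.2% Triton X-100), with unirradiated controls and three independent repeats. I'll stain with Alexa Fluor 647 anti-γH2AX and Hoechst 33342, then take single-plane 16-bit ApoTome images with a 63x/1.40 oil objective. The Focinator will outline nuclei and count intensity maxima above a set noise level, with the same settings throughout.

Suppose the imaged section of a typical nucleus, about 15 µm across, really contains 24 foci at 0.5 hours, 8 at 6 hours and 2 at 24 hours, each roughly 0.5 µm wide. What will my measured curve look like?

A maxima counter registers a focus when its peak rises above the surrounding signal by more than the noise setting. Your objective resolves roughly 0.3 µm in the far red, so 0.5 µm foci should merge only when their centres lie within about 0.5 µm.

Could crowding flatten the early peak? A 15 µm nucleus has a section of about 177 µm², and 24 foci cover under 3% of it. Random placement gives roughly one overlapping pair per nucleus, a loss of around 5%, and almost none at later times. False maxima should be rare with bright, optically sectioned foci and a sensible noise level, and your unirradiated controls will show the baseline.

Your curve should therefore closely follow the real one, with roughly 22–24 foci per nuclear section at 0.5 hours, an intermediate count at 2 hours, about 8 at 6 hours and about 2 at 24 hours. You will see a steep early fall, with around two-thirds gone by 6 hours, then a slow tail towards control levels.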